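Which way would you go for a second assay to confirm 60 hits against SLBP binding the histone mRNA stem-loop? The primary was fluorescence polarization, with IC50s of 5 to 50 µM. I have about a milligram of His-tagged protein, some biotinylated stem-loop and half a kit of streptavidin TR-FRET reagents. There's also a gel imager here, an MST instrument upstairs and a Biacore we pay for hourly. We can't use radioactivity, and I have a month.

I would run all 60 by TR-FRET, then take the best ten or so into a gel shift. You already own most of the reagents, it uses very little protein, and the delayed, ratiometric reading avoids much of the compound fluorescence that misleads FP.

Check that your reader supports TR-FRET, and order whichever anti-His donor or acceptor complements your streptavidin reagent. In week one, cross-titrate protein and RNA from about 1 to 30 nM in 20 µL, starting with 1 to 2 nM donor. Use your FP buffer with 0.01% Tween-20 and matched DMSO. Pick the lowest concentrations giving Z′ above 0.5, since SLBP binds tightly and excess reagent will hide weak inhibitors. Keep to about one RNA per streptavidin to limit avidity, and make sure unlabeled stem-loop competes to baseline while a nonbinding mutant does not. If a bright signal resists competition, streptavidin may be responsible, so try your FP probe as the acceptor with a compatible anti-His donor.

In week two, run eight-point, threefold dilutions from 200 µM in duplicate, which takes three or four 384-well plates. Give compounds 20 minutes with the protein before adding RNA, and read at one and three hours because the complex can equilibrate slowly. Watch the donor channel for quenching, and counterscreen with a biotinylated His peptide to catch detection artifacts.

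Use week three for gel shifts on a cold 6 to 8% native gel, with your FP probe if the imager can detect it. Retest the survivors with excess tRNA too, since lost potency suggests general RNA binding.

Save the Biacore for the best five or so in week four. Immobilizing the biotinylated RNA and injecting protein with and without compound is easier than detecting small molecules directly, and injections of compound alone help flag RNA binders. If TR-FRET isn't working after a week, switch to MST with a His-tag dye, testing one concentration before running curves. It can show direct binding to SLBP, but it is slower and more vulnerable to fluorescence and aggregation artifacts.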